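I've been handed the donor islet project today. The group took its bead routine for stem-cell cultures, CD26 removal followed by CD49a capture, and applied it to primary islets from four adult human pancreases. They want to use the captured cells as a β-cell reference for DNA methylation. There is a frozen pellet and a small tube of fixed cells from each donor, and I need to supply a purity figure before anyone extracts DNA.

What else could those beads have caught? In stem-cell-derived islets, δ cells can follow β cells through this sort. Findings vary between labs, and primary tissue may behave differently, so I have to look. Insulin with glucagon would leave any δ cells anonymous while their DNA entered our reference.

I'll stain sparse cells for insulin, somatostatin and DAPI, then score several hundred per donor. Insulin-only cells over all nuclei estimates purity, and somatostatin-only cells over all nuclei gives carryover. If that is substantial, I'll label the reference β-enriched with δ cells.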